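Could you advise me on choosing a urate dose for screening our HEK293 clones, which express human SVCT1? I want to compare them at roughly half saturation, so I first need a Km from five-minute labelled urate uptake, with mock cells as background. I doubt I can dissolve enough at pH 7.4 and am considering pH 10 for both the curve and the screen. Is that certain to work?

No, it isn't certain, but it is well worth trying. At neutral pH, urate runs out of solubility before the curve bends enough, leaving your dose resting on an unreliable Km. Human SVCT1 in HEK293 cells can transport tracer about equally well at pH 10 for five minutes, so neither the dianion nor fear of cell damage should put you off.

Start with 10 µM labelled urate for five minutes at each pH. Keep sodium identical, deduct mock uptake, and make sure the pH stays put and the cells remain intact.

If the rates agree, prepare Krebs–Ringer with 20 mM CAPS at pH 10 and titrate urate up to 1.5 mM. Check that accumulation is proportional to time, then fit net rates to v = Vmax × S/(Km + S). Expect the top dose to give around half of Vmax and only an approximate Km. Quote it as a pH 10 value, since matching tracer rates don't prove matching affinity.

If the pilot passes, screen near 1.5 mM in that buffer. If it fails, compare clones by rate divided by concentration at pH 7.4.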